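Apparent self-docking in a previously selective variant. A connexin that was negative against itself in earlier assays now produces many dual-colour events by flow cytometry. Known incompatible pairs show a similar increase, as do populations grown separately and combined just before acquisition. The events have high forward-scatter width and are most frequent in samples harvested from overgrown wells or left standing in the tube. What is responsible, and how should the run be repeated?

Cell aggregates are almost certainly responsible. Two differently coloured cells stuck together register as one dual-colour event with a wide pulse. Populations mixed just before acquisition have had no time for meaningful exchange, so this run gives no evidence that the variant has lost selectivity.

Repeat with cultures harvested at about 70 to 80% confluence. Dissociate fully with trypsin or Accutase and confirm single cells under the microscope. If the suspension is stringy, treat with DNase I in magnesium-containing buffer first. Resuspend at about one million cells per mL in cold, calcium- and magnesium-free PBS with 1% BSA and 2 mM EDTA. Keep samples on ice, pass each through a 35 to 40 µm strainer immediately before running, and acquire slowly.

Gate on live cells, then on singlets using both forward- and side-scatter pulse shape, with identical gates throughout. Include single-colour controls, a known docking pair, an incompatible pair and the freshly mixed control, running that last one at both the start and end to catch clumping over time. If dual-colour events fall with dilution, coincident arrivals are contributing too.

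The variant passes if it matches the incompatible pair while the positive control remains clear. If it alone stays elevated, image the sorted events and test for real self-coupling by dual patch clamp.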